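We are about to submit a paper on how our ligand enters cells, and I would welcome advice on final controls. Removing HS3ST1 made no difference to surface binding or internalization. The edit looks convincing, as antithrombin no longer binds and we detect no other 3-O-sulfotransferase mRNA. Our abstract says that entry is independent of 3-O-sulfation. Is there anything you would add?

Change the abstract first. You have shown that entry proceeds without HS3ST1-dependent, antithrombin-binding heparan sulfate. Your ligand could be using other 3-O-sulfated sites, which antithrombin cannot see and mRNA measurements cannot exclude. Those might amount to most of what the parent had, although this has not been widely measured. The narrower wording needs no new experiments.

To find out what your edit removed, send about four million cells of each genotype to a glycan facility. Ask for heparan sulfate purification, heparin lyase I and II digestion, and LC-MS/MS of 2-aminoacridone derivatives, with carbon-13 standards for recovery, disaccharides, and several 3-O-sulfated motifs. Explicitly request tetrasaccharides, as routine disaccharide profiling overlooks many such sites. Each quantity equals the spike multiplied by the native-to-standard area ratio. You may describe a structure as unnecessary only if it is gone.

To pursue the larger claim, establish heparinase sensitivity, then run competition with oligosaccharide pairs differing only in 3-O-sulfation. Stronger inhibition would indicate a preference for that motif, though added charge could account for it.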